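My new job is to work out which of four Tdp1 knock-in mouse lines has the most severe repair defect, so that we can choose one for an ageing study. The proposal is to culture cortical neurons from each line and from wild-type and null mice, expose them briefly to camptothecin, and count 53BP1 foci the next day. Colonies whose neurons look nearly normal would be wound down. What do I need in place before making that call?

The colonies I could wrongly close are the ones that look reassuring. In quiescent human RPE-1 cells, H263A clears most foci while H493R does not, yet neutral comets at twice the camptothecin dose make H263A the worse mutant. Perhaps H263A cells flag their leftover breaks poorly, or perhaps the higher dose changes the order. I can't assume that mouse neurons will do the same, so I need to compare the assays in them.

That means neutral comets on all four lines and both controls, whatever their foci do. I'll use sister cultures in one format and give them an identical dose. I can start with 25 µM for an hour, provided the foci are countable. Both assays need untreated, washout and 24-hour samples, and each line's tail moments get compared with its own untreated neurons.

Checking just one mutant would save work, but would not validate foci for the other three. I'll keep every colony until both readouts are in. If tails linger where foci have vanished, the comet ranking will pick our ageing line.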